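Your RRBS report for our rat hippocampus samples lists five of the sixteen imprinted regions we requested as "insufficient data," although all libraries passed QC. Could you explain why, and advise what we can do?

The likeliest reason is that those five regions fall largely outside the fraction of the genome that RRBS captures. The method sequences the ends of short MspI fragments, typically 40 to 220 bp, so regions without suitably spaced sites get few reads even in excellent libraries. "Insufficient data" says nothing about whether their imprinting is normal.

Alternatively, reads may be present but below the reporting threshold, or discarded because they map to repeats. The coordinates could also be wrong, since rat imprinted regions are often inferred from mouse and differ between assemblies. Listed boundaries may also split or truncate a region, excluding well-covered CpGs.

To separate these, we can compare a computational MspI digest with the unfiltered coverage, including gaps between intervals and 1 to 2 kb on either side, which needs no new material. Where adjoining CpGs sit near 50% across controls, we can provisionally merge or extend the intervals for all samples, though confirming imprinting there needs allele-specific data. Please send us the source and assembly of your coordinates. Coordinate errors need only reanalysis, and thin coverage may be rescued by combining CpGs across each region or sequencing deeper. If suitable fragments are absent, more sequencing will not help.

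In that case, we recommend bisulfite amplicon sequencing of the five regions, with primers in unique sequence, or pyrosequencing if a few CpGs each will do. About 200 to 500 ng of DNA per animal is usually enough, ideally from the original extraction. Include one or two successful regions so the methods can be compared. Meanwhile, you can use the results for the other eleven as reported.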